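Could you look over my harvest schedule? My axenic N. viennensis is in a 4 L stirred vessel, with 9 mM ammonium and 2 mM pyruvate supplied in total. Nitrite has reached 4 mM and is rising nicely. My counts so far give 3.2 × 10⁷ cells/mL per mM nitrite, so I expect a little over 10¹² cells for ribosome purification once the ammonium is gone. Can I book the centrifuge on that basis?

Add another 2.5 mM pyruvate first. That brings you to 4.5 mM, half your ammonium, which is a practical target although the true minimum is unknown. Pyruvate gets consumed protecting the cells from peroxide, and your present supply may sustain growth only to around 6 mM nitrite. Oxidation can carry on afterward, so the run would look healthy while delivering about two-thirds of your forecast. Count daily from here, and multiply the final count by your volume, allowing for recovery losses, before you commit to the purification.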